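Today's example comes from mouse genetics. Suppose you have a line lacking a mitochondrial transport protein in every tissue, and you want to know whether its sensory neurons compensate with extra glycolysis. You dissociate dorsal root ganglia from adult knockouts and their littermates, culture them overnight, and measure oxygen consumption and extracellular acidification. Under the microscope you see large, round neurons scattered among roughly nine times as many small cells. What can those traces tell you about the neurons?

The usual response is to purify, reasoning that glia are numerous and glycolytic and must make much of the acid. But that contribution has only been assumed, and purification can lose the large neurons you care about. In overnight adult rat cultures, non-neuronal cells can contribute minimally to acidification as well as respiration, probably because they are so small beside the neurons. The evidence is slim and comes from rats, so in your mice you have to test it.

Happily, the cells will sort themselves. Non-neuronal cells grip plastic, while freshly plated neurons barely hold on.

Begin by spinning the suspension through 15% bovine serum albumin to remove debris. Take up the pellet in medium with 10% serum and cytosine arabinoside, and plate without any adhesive coating. Shortly afterward, wash some wells repeatedly with medium, using a timing and number of washes that you have piloted by staining. The next day, give washed and untouched wells the same injections in the same run.

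Then fix them and count NeuN and DAPI staining in the measured area. Why? Because an almost empty well is also quiet. You must show that the small cells stayed.

Now subtract background and divide the washed rate by the mixed rate. Multiply by the non-neuronal count in mixed wells over that in washed wells. This is your non-neuronal share. Find it for each readout, resting and stimulated, in both genotypes. It is approximate, since leftover neurons inflate it, satellite glia may leave with the neurons, and isolated glia may act differently.

If that share could not plausibly produce your genotype difference, use the mixed culture. If it could, enrich the neurons or make your claim about the whole culture.

Finally, prepare, assay and analyze each knockout with a control on the same plate. Normalize to total nuclei, and compare neuronal proportions at every age tested. When neurons dominate, slipping from 10% to 8% neurons mimics a deficit of about 20%.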